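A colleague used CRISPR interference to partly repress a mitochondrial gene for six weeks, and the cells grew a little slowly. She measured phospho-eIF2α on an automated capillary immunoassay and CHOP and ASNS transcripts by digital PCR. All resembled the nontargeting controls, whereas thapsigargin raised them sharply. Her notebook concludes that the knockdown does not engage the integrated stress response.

That conclusion is premature. Even with precise instruments, prolonged mild activation can leave these markers looking normal, and thapsigargin validates only the detection of strong responses.

She should assay ATF4 translation by flow cytometry, placing a red fluorescent protein behind ATF4's upstream open reading frames and expressing GFP from another copy of the same promoter. Activation is supported if median red/GFP repeatedly exceeds same-day nontargeting controls across independent guides, without merely reflecting lower GFP. Both the pathway inhibitor ISRIB and re-expression of the repressed gene should reverse the increase.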